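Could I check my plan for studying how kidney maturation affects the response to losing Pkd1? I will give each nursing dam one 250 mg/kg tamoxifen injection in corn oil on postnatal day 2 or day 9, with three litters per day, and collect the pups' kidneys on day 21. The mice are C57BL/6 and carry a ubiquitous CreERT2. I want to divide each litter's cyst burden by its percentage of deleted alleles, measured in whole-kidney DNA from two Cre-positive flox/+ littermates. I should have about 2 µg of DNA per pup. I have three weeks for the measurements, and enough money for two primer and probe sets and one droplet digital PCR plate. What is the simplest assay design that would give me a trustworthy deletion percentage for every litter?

The obvious design measures loss of the floxed segment against a reference. However, Cre releases that segment as a circle, which may persist and be counted as undeleted. Kidneys induced on day 9 have less time and growth in which to lose or dilute circles, so their deletion could be selectively underestimated, mimicking a maturation effect. Cre-negative controls would still look perfect. An assay for the new chromosomal junction avoids this and does not have to detect a small decrease against the wild-type allele.

Cyst expansion could also distort allele proportions, but flox/+ kidneys should be essentially noncystic at day 21. DNA is ample, since duplicate 50 ng wells use 2 × 50 = 100 ng per pup. Milk intake may vary, but measuring the two littermates separately will expose large discrepancies.

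What remains is that whole-kidney deletion may represent cyst-forming tubules differently at the two ages, and cyst burden need not rise proportionally with deletion. Neither problem invalidates the percentage, but both limit the meaning of the ratio.

The best design is therefore one duplex droplet assay. One set spans the deletion junction, with primers outside the two loxP sites, and the other detects nearby Pkd1 sequence retained on both alleles. Because only one allele is floxed, the percentage of floxed alleles deleted is 200 × junction copies / reference copies, averaged over each litter's two pups. Six litters × two pups × two replicates takes 24 wells, and three weeks should suffice.

This is very likely to give sound whole-kidney percentages, with less certainty about how well two pups represent their litter. Include Cre-negative flox/+ DNA to confirm that the intact allele gives no junction signal, and report raw cyst burden and deletion beside each ratio.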